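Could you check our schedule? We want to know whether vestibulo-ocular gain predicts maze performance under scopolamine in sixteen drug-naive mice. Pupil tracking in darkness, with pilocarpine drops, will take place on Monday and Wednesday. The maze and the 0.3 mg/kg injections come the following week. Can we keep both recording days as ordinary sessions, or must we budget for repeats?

Your plan pairs a drug needed for measurement with a blocker of its receptor. That causes trouble when the blocker is present during the measurement: scopolamine stops pilocarpine from contracting the iris sphincter properly, and the pupil stays too large to follow.

Your mice, however, finish their eye recordings before their first injection. The receptors will be free on both days, and in that condition pilocarpine alone normally suffices.

Book two ordinary sessions per mouse, with only your customary allowance for repeats. Apply the usual pilocarpine, calibrate as you always do, and average each animal's two gains for comparison with its maze score.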